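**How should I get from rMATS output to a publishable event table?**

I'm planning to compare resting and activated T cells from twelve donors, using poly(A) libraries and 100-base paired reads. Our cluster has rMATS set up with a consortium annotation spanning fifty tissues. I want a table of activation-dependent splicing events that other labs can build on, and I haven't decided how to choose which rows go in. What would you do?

**Best answer**

Notice that you're studying one kind of sample with an inventory compiled from many. Where an inventory dictates the comparisons, some will involve items that aren't there. Those can still register a difference, the likely but untested explanation being that they pick up signal from overlapping real items.

For you, a neuronal isoform might share an exon with a transcript induced on activation. Choosing rows by significance alone could send other labs after splice forms that T cells don't make.

rMATS makes its templates from the annotation, so unexpressed isoforms can substantially enlarge its output with both genuine and nonexistent events. Tightening P won't clear out all the nonexistent ones. I'd do this, although it isn't a validated filter:

- Run the same alignments with the full annotation and with isoforms supported in either state. Prune gently, or you'll lose real events.
- Match by coordinates, allowing path labels to swap, and flag calls unique to the full version.
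- Verify each path using long reads or independent T-cell evidence. Otherwise demand split reads at every defining junction, pooling both states.
- Publish calls with both paths supported, flagged or not, and confirm the headline events by RT-PCR.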